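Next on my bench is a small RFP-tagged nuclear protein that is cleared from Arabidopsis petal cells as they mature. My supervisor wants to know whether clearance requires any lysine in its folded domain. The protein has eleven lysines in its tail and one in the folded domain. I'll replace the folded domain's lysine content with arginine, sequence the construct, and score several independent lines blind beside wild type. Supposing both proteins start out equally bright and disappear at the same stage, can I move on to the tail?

These images come from a balance between making the fusion and removing it. When a substitution interrupts normal removal, nuclei stay red at a stage when wild-type nuclei have gone dark.

That reading goes wrong when other substitutions in the same construct hide the effect of the important one. Histone H1.1-RFP does this in Arabidopsis female spore mother cells: a large folded-domain block is depleted normally, yet one of its substitutions alone gives persistence. So what else would my construct carry?

Nothing else. The folded domain has one lysine, which makes my domain mutant a single-site mutant already. Whether masking comes from accumulated damage to the protein, weak expression of a heavily altered construct or a new removal route opened by the block, it needs additional substitutions, and I have none. There is no smaller group to test.

Normal disappearance therefore has its ordinary meaning. If the two proteins fade together, I'll record that the folded-domain lysine is not required for clearance and start on the tail.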